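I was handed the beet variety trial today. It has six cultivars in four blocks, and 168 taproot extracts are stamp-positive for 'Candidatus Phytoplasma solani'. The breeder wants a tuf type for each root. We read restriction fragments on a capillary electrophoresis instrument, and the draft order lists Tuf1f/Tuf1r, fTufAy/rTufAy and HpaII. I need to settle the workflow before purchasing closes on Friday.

The instrument can only size what I manage to amplify, and that nested PCR could leave close to half of these roots blank. Some plots might end up with hardly any types. So the most important additions to my order are fusAF1, fusAF2 and tufBR1.

I will start with the usual two rounds and look for a peak near 940 bp. Wherever it is tiny or missing, I will go straight back to the extract and run fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. A gradient on a known positive will give me annealing temperatures. I hope to get nearly every root this way, although the evidence is narrow and the cause of failure is unknown. Tallying recovery by system will show whether it holds here.

I also need TaiI, since sharper peaks will not make HpaII distinguish tuf-d from tuf-b. Each product gets two tubes, HpaII at 37°C and TaiI at 65°C. Because the amplicons differ in length, I need tuf-a, tuf-b and tuf-d reference traces for each system. I will sequence representatives to confirm my reading.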